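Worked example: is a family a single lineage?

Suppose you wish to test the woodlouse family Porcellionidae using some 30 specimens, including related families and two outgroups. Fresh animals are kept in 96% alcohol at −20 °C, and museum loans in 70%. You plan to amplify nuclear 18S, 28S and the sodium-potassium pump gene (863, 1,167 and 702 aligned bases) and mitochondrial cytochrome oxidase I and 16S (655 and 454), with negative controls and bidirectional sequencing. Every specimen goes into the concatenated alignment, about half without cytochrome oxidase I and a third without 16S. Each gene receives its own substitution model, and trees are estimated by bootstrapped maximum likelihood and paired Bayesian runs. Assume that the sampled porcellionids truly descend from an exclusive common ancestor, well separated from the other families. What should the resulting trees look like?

Let's add up what the tree has to work with. We have 3,841 aligned positions, of which 2,732, or about 71%, are nuclear. Losing cytochrome oxidase I from half the specimens and 16S from a third removes about 480 bases per specimen on average, or roughly 12% of the matrix. Even an animal lacking both keeps the nuclear backbone. The gaps are treated as unknown, so specimens do not group together simply because they share them.

Could the mitochondrial sites that remain mislead us? At family depth, the roughly 220 third codon positions of cytochrome oxidase I may well be saturated, as may parts of 16S. They supply more variation than their length suggests, but separate gene models with rate variation let us treat much of it as repeated change. To overturn the answer, they would need a consistent bias strong enough to outweigh three nuclear genes on a long branch. Given the clear separation we have assumed, they are much more likely to blur a few short branches.

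We might also worry that the museum material, stored in weaker alcohol, will fail for the longer nuclear fragments. That could leave an individual specimen poorly placed, but the stated gaps are mitochondrial, and we have no sign that the shared backbone is lost.

We should therefore expect both methods to recover all the sampled porcellionids as one clade, with the other families outside it and the outgroups rooting the tree. Support should be strong, roughly 90% or more by bootstrap and a posterior probability near 1, with the paired Bayesian runs agreeing. Some relationships within the family may be weak or differ between methods, and a nuclear-only tree should retain the family grouping. That would support monophyly of Porcellionidae as sampled.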